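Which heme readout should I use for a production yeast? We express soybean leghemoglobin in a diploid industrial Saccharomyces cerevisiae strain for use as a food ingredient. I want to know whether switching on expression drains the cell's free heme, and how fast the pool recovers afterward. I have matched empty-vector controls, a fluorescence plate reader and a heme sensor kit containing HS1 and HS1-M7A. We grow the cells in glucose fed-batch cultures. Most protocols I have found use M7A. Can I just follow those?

Find out first whether your strain has functional HAP1, by sequencing the locus and looking for the transposon insertion or other disabling changes. The advice to use M7A comes from S288C relatives, whose defective allele leaves that sensor about 20-50% full. Industrial strains need not share the defect. Functional Hap1 means much less free heme, so M7A is usually nearly empty before induction, and you could wrongly conclude that leghemoglobin drains nothing.

If Hap1 works, plan on HS1 for the drain. In W303 it rests at approximately 70%, leaving plenty of downward range. M7A would be useful for a large rise. If Hap1 is defective, M7A handles moderate changes in either direction.

Next, establish each sensor's endpoints in both the producer and the control. Measure the eGFP/mKATE2 ratio, R, after heme depletion for R_empty, and after permeabilization and hemin saturation for R_full. The bound fraction is (R − R_empty)/(R_full − R_empty).

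Then try both sensors in uninduced cells under your actual process conditions, and retain the one whose available drop best clears replicate noise. Don't skip this. The W303 figure is tentative and applies to log-phase growth on glucose, and HS1's advantage is deduced from baselines. Fed-batch cultures may differ.

An M7A reading of a few percent alongside well-loaded HS1 is normal with functional Hap1, and does not by itself call for heme supplementation. Measure total heme too, because it could rise while the free pool shrinks. If a sensor reads unexpectedly full, consider peroxide, which mobilizes heme, and assay catalase activity.

For recovery rates, keep the HAP1 genotype identical across the strains you compare, since new heme reaches the cytosol and nucleus more slowly without Hap1. Finally, quote percent occupancy. Converting it to a concentration requires you to assume a sensor affinity and a heme oxidation state.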